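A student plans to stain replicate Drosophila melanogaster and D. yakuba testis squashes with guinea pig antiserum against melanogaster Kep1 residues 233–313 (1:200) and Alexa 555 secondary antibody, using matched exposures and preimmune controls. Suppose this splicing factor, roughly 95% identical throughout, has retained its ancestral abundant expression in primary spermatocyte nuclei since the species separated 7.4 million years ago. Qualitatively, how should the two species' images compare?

We first need to ask whether an antiserum raised against melanogaster Kep1 will recognise the yakuba protein. The antigen is 81 residues long, so at roughly 95% identity we expect about four substitutions. That could defeat a monoclonal antibody, but a polyclonal serum normally recognises several epitopes. To lose the signal, we would need those few changes to destroy nearly all the important ones. Slightly weaker binding is much more plausible.

Next, could the serum see something extra in one species? Melanogaster carries young duplicates of kep1, including nsr, whose products might cross-react if they retain enough of this region. Preimmune serum would not reveal that, because the responsible antibodies arise on immunisation. Such binding could add to the melanogaster signal, but we are assuming that Kep1 itself is abundant in spermatocyte nuclei of both species. Cross-reaction would have to be strong and in a different location to change the overall picture, and we have no particular reason to expect that. It mainly cautions us against reading brightness as an exact measure of Kep1.

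So we should expect the two sets of images to look much alike, with clear Alexa 555 staining in the large nuclei of primary spermatocytes and only faint background in the preimmune controls. At matched exposures, yakuba may be comparably bright or somewhat dimmer, but the cell type and nuclear localisation should agree.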